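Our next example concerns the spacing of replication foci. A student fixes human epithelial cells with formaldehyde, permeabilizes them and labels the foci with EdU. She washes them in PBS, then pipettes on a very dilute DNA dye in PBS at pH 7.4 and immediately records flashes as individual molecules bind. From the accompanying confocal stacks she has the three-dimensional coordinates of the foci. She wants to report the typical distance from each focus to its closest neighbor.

Before trusting a distance, ask whether the imaging solution could have changed the size of the specimen. There is a version of this experiment in which it does. Some DNA dyes are made to flash by bringing the sample to about pH 3.7, and if you add that acid all at once, even a fixed nucleus can lose something like 40% of its volume in minutes. In that situation you would let glucose oxidase lower the pH on the sample over several hours.

Now look at what she pipetted onto her cells. It was PBS at pH 7.4, replacing PBS. Her flashes come from dye molecules binding at neutral pH, and the nuclei never met an acid step. Adding the solution quickly was perfectly reasonable.

So she proceeds in the ordinary way. For each focus, she calculates the distance to every other centroid in that nucleus, using calibrated coordinates, and keeps the smallest. She takes the median for each nucleus and summarizes across nuclei. She reports those distances as measured, since scaling them up for acid shrinkage would introduce an error.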